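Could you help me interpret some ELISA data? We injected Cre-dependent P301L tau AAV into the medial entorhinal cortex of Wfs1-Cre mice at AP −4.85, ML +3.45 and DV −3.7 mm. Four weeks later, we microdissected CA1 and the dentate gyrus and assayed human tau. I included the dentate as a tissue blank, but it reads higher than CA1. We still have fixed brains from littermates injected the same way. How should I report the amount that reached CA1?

Subtracting the dentate as a blank would erase what may be your main signal, and blaming leaky Cre would be premature. In this line, tau's destination depends on needle depth. At your AP and ML, DV −3.7 favors the dentate with weaker CA1 labeling, whereas DV −3.3 gives CA1-selective spread.

1. Report both subfields, state the depth, and use matching tissue from uninjected mice as the blank.
2. Section the fixed brains. Ask a colleague who has not seen the hippocampi to map each injection's center and ventral reach, and analyze dorsal and ventral placements separately.
3. Stain for human tau, because a lysate cannot distinguish incoming axons from recipient cells. The dentate lacks Wfs1, so tau in its somata supports transfer. CA1 expresses Wfs1, so check there for transgene RNA by in situ hybridization.
4. If you need a CA1 model, inject a new cohort at DV −3.3. Pilot both depths with a Cre-dependent reporter beforehand, since the evidence is slim and supports only the direction of the shift. It cannot predict an ELISA ratio.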